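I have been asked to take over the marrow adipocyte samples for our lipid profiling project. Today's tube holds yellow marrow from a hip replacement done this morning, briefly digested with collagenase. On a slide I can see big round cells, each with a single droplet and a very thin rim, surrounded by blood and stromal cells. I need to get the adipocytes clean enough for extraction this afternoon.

The word "marrow" makes me pause, because adipocytes grown from marrow stromal cells can either sink or float, and six-day OP9 cultures leave theirs in the pellet. But that concern belongs to cells differentiated in culture. Mine matured in the patient and are nearly all droplet, far above the roughly 40% lipid needed for buoyancy. Ordinary flotation will do. I will spin gently, remove the free oil, and transfer the floating cells with a wide-bore tip. Then I will refloat them in fresh buffer three times and extract the lipids.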